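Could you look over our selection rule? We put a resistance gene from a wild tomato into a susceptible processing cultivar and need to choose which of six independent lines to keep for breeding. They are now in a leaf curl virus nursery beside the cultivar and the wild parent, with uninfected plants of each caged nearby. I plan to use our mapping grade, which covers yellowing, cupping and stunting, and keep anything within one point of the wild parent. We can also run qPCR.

That rule could discard useful lines. A lone gene may reduce virus tenfold and relieve one symptom while another persists and keeps the grade high.

Drop the wild-parent cutoff. Rate yellowing, cupping and stunting individually, blind, against each line's uninfected plants on several dates. Never merge the ratings. Test each against the susceptible cultivar, and divide cultivar viral load by line load. Keep lines that repeatedly show less virus and at least one milder symptom, describing the remainder as incomplete protection. Evidence across crops is thin, so check which symptom follows load in yours.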